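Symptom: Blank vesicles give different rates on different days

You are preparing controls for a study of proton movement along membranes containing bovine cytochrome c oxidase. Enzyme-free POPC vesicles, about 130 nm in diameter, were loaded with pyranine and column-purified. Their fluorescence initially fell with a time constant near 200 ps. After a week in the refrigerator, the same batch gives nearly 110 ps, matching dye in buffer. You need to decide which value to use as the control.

The slower value is more likely to be right. Trapped pyranine can transfer its proton at roughly half the bulk rate, while leaked dye makes the decay look like water again. A roomy lumen does not guarantee bulk behavior, because the dye shares it with tens of millimolar inner-leaflet lipid and probably associates with the membrane.

1. Gel-filter the vesicles again immediately before measuring. This matters most, since external dye can dominate the signal.
2. Prepare free dye, unfiltered vesicles and filtered vesicles at identical buffer composition and pH. Avoid alkaline conditions, as the trapped dye's pKa is about 7.1 and you need its protonated form.
3. Excite near 400 nm, record at 440–470 nm and measure the instrument response.
4. Fit the initial decay with that response included. Begin at 5 ns⁻¹ and let the rate float between 2 and 12 ns⁻¹. The result is an effective rate that may combine free and associated dye.
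5. Analyze the recombination tail separately, using p(t) ∝ I(t)exp(t/τ), where I is intensity and τ ≈ 5.5 ns. The late log-log slope is about −d/2 for diffusion in d dimensions, although buffer scavenging can distort it.
6. Confirm that only the filtered sample is markedly slower. If it gives about 9 ns⁻¹, check the separation and look for continuing leakage.
7. Compare enzyme-containing vesicles with freshly filtered blanks, so that encapsulation is not counted as an enzyme effect.
8. Switch to lipid-tethered pyranine for proton movement along the membrane. Trapped dye can remain unchanged while surface transfer changes greatly.

The 5 ns⁻¹ estimate has little replication behind it, and binding is only inferred. Test that explanation by measuring anisotropy and changing dye loading and salt. Remeasure whenever buffer, pH or lipid changes, especially if you add an anionic lipid such as cardiolipin, which should repel the dye.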